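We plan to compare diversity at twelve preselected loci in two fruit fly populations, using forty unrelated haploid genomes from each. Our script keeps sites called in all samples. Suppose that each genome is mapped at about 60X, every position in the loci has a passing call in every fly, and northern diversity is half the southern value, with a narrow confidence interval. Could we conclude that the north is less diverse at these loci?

Most people would first ask whether you had sampled a northern family, but your flies are unrelated.

Your script does contain a step that admits only part of the data, and such steps mislead when the rejected part is rich in the target. In large genome sets of uneven depth, variable sites are especially likely to miss a call. Insisting on completeness then removes much of the variation and masks the bias of shallow genomes, so one selects genomes by depth instead.

That requires some sites to be rejected, however. In your case every position passes, and the loci were chosen beforehand, so the script's output equals its input. Your depths are already high and matched. Run it as written, and report lower northern diversity at those twelve loci.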